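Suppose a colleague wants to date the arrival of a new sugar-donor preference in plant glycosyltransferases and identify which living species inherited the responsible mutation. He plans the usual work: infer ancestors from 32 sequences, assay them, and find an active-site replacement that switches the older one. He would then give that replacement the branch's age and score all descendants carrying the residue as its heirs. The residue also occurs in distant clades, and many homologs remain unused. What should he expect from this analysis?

He may get a convincing switch and still assign the mutation the wrong age and heirs. In flowering-plant salicylic acid methyltransferases, a replacement can reproduce an ancestral shift but vanish from that branch when sampling is denser. Both reconstructions still show the shift. Merging of later, independent gains is the suspected reason, though alignment, tree or model differences might be responsible. For glycosyltransferases this is a risk of unknown frequency.

Before dating anything, he should add all available homologs, including transcriptome sequences, and rerun the same pipeline. He should read the site's posterior probabilities at both nodes and count origins, then compare the original set, a few random subsets and another plausible tree or model.

If differently sampled ancestors agree in phenotype, he can accept the functional shift itself. The replacement earns that branch's age, as a likely cause, only if it stays there with one origin. If it moves later, he should call it sufficient, redraw its inheritance and test revised candidates. If placement fluctuates, he should leave the mutation undated.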